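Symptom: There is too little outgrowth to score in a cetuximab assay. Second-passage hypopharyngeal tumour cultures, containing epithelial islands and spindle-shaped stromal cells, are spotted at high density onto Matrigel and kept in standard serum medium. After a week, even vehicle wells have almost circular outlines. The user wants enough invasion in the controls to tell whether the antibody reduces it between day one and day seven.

Most people would first stir collagen I into the gel. Here that is likely to cost the experiment, because the spindle cells are probably fibroblasts, which grip collagen and can collapse the gel after about five days. A spot drawn inward looks like a responding tumour. Lowering the collagen concentration is no dependable cure.

Stay with 4 mg/mL Matrigel alone and replace the feed with equal parts complete Endothelial Cell Growth Medium 2 and fibroblast-conditioned medium. For the latter, take DMEM/F12 with 10% fetal bovine serum off cancer-associated fibroblasts that are 80–90% confluent, then spin it and filter it at 0.22 µm.

Allow 30 µL of gel per well two hours to solidify in a 96-well plate, then place 5,000 cells in 5 µL on its surface. Give every group the same feed, since its EGF may influence the cetuximab response.

This approach is only lightly tested. Before dosing, confirm that untreated spots invade and their gels last seven days, and stain for E-cadherin and vimentin to verify that both cell types survive.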